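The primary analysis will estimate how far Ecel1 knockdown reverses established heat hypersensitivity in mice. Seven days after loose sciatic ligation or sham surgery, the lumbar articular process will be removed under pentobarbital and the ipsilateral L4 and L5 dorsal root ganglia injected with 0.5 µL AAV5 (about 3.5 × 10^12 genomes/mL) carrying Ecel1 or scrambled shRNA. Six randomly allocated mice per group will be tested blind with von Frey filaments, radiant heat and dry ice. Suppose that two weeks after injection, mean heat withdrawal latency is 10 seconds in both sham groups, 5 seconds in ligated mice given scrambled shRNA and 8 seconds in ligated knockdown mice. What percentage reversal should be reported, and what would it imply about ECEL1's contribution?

I start with the deficit available to reverse. Ligation lowers latency from 10 to 5 seconds in scrambled controls, and knockdown restores 3 of those 5 seconds.

Could those seconds reflect a clumsy paw? Removing bone and injecting ganglia could impair movement, but the scrambled mice undergo the same procedure. An effect peculiar to the Ecel1 shRNA should also slow the knockdown shams, yet both sham groups sit at 10 seconds, well below a usual cutoff.

I do wonder whether that cancellation is complete, because Ecel1 is induced by injury and shams have little to knock down. A motor explanation would, however, need a 3-second delay arising only with ligation plus knockdown. Withdrawal itself takes a fraction of a second, and a small ganglion injection mainly transduces sensory neurons. I would expect weakness that severe to be obvious, and I think it unlikely.

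Spontaneous recovery doesn't explain the difference either, since the scrambled mice are tested at the same time after ligation. Day 7 readings before injection would document that hypersensitivity was already established.

I would report 60% reversal, calculated as (8 − 5)/(10 − 5), with a 2-second deficit remaining. With knockdown confirmed in the ganglia, that implies ECEL1 contributes substantially to maintaining heat hypersensitivity without affecting normal heat sensitivity. It doesn't mean ECEL1 causes exactly 60% of it, because the remainder could reflect incomplete knockdown as well as other mechanisms.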